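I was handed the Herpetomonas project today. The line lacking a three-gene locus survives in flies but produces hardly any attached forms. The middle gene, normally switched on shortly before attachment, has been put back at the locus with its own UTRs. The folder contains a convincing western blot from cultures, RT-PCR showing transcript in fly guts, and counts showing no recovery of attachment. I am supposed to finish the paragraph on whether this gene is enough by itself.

The blot came from flasks, while the attachment counts came from flies. I have no protein measurement where the phenotype was scored. The RT-PCR cannot fill that gap, because these organisms regulate mostly after transcription, and native UTRs guarantee nothing. I don't know how commonly expression fails in insects, so I should look.

I'll infect flies in parallel with wild type, deletion, this add-back and an intact-locus add-back, preferably matched for copy number. I'll dissect just before attachment and again during it, then immunostain alongside cultured add-back cells at fixed settings. Deletion cells from flies will define background. I'll stage cells by shape before comparing brightness, localization and the fraction stained.

If the intact locus rescues and my line expresses comparably, I can write "insufficient in this background." If my line is dark at a stage where controls stain, I'll suspect the construct. If it never reaches that stage, I can't tell whether missing protein caused the stall or followed from it.

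For now, my paragraph will say that the construct did not rescue and sufficiency remains open.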